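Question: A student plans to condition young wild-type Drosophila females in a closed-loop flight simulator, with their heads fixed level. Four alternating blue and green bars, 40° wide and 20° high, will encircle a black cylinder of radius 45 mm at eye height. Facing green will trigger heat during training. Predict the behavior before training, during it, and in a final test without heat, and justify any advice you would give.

Model answer: The design confines the cues to one band of the retina and asks three different things of the animal: to distinguish them, to escape punishment, and to remember. These need not depend on position in the same way, so success at the first two doesn't guarantee the third.

Here the band is the eye's equator, and the background is black. Before training, the flies should discriminate the bars about as well as at other heights. During training, they should steer out of the heated quadrants. In the final test, however, expect little or no learned preference for blue. This is an empirical property of the assay, with no known mechanism, and the dense ommatidia at eye level would suggest the opposite. The student could wrongly decide that the flies can't remember colors.

The bars should be centered about 20° above the equator, where color memory is strongest. Their edges then lie at 45 × tan 10° and 45 × tan 30°, or 7.9 and 26.0 mm above the eye. Heads must stay level, as upward pitch cancels the gain in front of the fly. Since rigs and strains may differ, the student should pilot neighboring heights and choose among them by heat-off preference alone.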